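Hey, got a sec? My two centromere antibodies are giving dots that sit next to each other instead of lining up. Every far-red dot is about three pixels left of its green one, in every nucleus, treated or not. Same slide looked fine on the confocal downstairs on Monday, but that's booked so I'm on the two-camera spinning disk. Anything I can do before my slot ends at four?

Yes, and you can keep imaging. The same shift in every nucleus almost certainly means the two cameras are out of register, which you can correct afterward if you take a calibration today.

1. Grab a slide of 100 or 200 nm TetraSpeck beads and collect a few z-stacks with the same objective, dichroic, binning and camera crop as your samples. The same three-pixel shift confirms it's the instrument.

2. If there are no beads, image anything that appears on both cameras, such as a stage micrometer in transmitted light.

3. Ask the facility whether a saved alignment has been switched off or the splitter needs reseating. Leave the adjustment screws to them, and retake the calibration if anything moves.

4. Alternatively, acquire both colors sequentially on one camera if the filters allow it. That removes the camera offset and costs little time on a fixed slide.

Afterward, measure the bead offset and apply it to the far-red channel using Translate in Fiji, keeping the raw files. If the offset differs in the corners, use an affine registration instead. Avoid calibrating on the centromeres themselves, because you could erase a real separation between the two proteins.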